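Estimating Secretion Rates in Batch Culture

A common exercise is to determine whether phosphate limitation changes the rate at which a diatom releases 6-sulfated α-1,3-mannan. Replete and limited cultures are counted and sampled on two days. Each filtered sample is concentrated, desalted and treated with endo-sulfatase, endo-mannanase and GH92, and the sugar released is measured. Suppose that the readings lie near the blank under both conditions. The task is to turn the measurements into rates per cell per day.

An enzymatic signal measures mannan only if the enzymes can work in the sample. In diatom exudate that has merely been concentrated and desalted, they can fail entirely, possibly because other sulfated glycans are retained. These readings are therefore inconclusive and support neither a zero rate nor equal rates.

Repeat the measurement after anion exchange. Wash with 1.35 M NaCl, elute with 2.5 M and desalt, confirming the elution position by acid hydrolysis for an unfamiliar strain. Digest the eluate and measure reducing sugars, since mannose-6-sulfate predominates. Measuring free mannose requires a second, exo-acting sulfatase.

Subtract an undigested control, calibrate with digested pure mannan, and determine column recovery using a known amount. Then calculate:

Concentration = eluate mannan mass / (fractional recovery × culture volume)

Net rate = concentration increase / (time-averaged cell density × days elapsed)

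The interference is only thinly documented, so check it under both conditions. Mannan spiked into a negative eluate should raise the signal as much as it does in buffer. If it does not, purify further.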